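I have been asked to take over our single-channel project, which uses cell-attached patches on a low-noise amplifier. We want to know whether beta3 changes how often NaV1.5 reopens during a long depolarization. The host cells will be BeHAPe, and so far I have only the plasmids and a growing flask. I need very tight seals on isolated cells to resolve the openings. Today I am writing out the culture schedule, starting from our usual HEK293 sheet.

First I must condition medium, keeping a confluent culture another week and filtering its medium at 0.22 µm. Our HEK293 sheet's fresh medium and trituration would make these cells bleb, and cell-attached patches need gigaohm seals just as whole-cell recordings do. On the eve of recording, I will lift with Versene, wash and resuspend in conditioned medium, and disperse through 10 µm mesh with hardly any pipetting. The cells stay in that medium overnight, and each dish gets about 30 minutes in bath. Support is only qualitative, so I will check membranes and seals in a trial run.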